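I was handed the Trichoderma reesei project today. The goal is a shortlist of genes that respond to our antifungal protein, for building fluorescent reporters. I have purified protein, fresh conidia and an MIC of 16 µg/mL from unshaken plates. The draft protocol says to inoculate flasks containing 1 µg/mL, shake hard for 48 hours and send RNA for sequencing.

My shortlist depends on having mycelium, and this dose might give none. In shaken flasks, growth can vanish around MIC/60 and fall roughly 95% around MIC/130, which for me is only 0.12 µg/mL. I cannot count on richer broth or extra conidia to compensate. Our protein may behave differently, so I will pilot the actual flask setup, halving from 1 to about 0.016 µg/mL, and choose by harvest weight against untreated cultures. If the reporters should detect acute exposure, I will instead give established mycelium MIC/4 for one to three hours.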